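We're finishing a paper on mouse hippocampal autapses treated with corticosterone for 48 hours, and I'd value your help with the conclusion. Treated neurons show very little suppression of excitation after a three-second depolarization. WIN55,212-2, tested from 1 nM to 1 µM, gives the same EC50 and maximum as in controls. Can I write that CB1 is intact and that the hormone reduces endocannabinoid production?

You need two more curves first. WIN's high efficacy can conceal enough CB1 impairment to nearly erase that suppression, probably through receptor reserve. In treated and vehicle sister cultures, apply roughly 0.1–10 µM 2-AG, bypassing production, and 0.01–1 µM THC, whose partial agonism exposes losses. Evoke currents at 0.1 Hz and compare potency and maximal inhibition. If both drugs weaken, write "reduced CB1 function." If neither does, your supply explanation gains support. Not every lab sees WIN miss a deficit, so use these recordings to check your autapses.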